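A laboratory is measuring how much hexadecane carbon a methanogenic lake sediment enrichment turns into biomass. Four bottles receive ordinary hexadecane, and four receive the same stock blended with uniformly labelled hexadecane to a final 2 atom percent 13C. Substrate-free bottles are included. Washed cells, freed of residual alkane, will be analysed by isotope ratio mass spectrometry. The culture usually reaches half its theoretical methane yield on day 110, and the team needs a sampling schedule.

The usual approach is to harvest everything on the historical date, and its weakness is the assumption that both treatments progress together. We can derive when that matters.

Cells acquire substrate carbon as they consume it, so incorporation follows conversion:

X = (methane − blank methane) / (12.25 × hexadecane supplied), with all amounts in moles.

Comparable samples need equal X. Equal ages provide this only if both treatments follow the same curve. On nearly pure 13C long-chain alkanes, methanogenic cultures can fall weeks behind, and separate harvest dates become necessary.

This blend contains 2 atom percent 13C, against a natural level near 1.1. About 99 molecules in every 100 therefore come from the ordinary stock. Both treatments grow on essentially the familiar substrate, so its history applies and one date will serve.

Harvest all bottles on day 110, recording methane first. Measure biomass carbon and its 13C content. Divide the biomass atom percent excess over the controls by the substrate's excess, about 0.9, and multiply by biomass carbon to estimate the carbon assimilated from hexadecane.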